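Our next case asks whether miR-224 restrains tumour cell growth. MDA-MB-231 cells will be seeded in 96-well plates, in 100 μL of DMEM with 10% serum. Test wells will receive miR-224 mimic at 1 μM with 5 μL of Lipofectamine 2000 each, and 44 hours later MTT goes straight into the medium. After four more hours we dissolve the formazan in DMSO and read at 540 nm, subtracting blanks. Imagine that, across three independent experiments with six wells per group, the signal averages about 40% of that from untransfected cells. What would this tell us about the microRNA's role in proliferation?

It would tell us almost nothing about miR-224, because the transfection alone could account for the whole loss of signal. A well of this size normally receives roughly 0.2 to 0.5 μL of Lipofectamine 2000 and 10 to 50 nM mimic. We are using at least ten times that much lipid and twenty times that much RNA, and leaving both on for two days. At this dose we should expect cationic lipid to damage membranes and kill many cells, while so much RNA can compete with endogenous microRNAs and silence unintended targets. Our untransfected cells face none of this, and three experiments would simply reproduce the same toxicity. Since MTT measures total reducing activity, we also cannot distinguish dead cells from cells that divide more slowly.

We should titrate both reagents down to the usual range and compare miR-224 with a negative-control mimic delivered identically, keeping lipid-only and untreated wells to gauge toxicity. If miR-224 still lowers the signal, cell counts and EdU incorporation can tell us whether proliferation has slowed.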